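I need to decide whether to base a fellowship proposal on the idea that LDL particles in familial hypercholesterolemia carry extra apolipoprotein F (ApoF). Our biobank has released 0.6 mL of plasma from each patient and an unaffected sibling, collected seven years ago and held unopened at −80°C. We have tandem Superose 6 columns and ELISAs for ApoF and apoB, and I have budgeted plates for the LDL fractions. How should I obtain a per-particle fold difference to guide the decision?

Seven years at −80°C is long enough for nearly all the ApoF to have left LDL, even in unopened tubes. The released protein elutes at about 96 kDa, well beyond the fractions you budgeted for. You could find almost nothing in either group and abandon a sound idea. Because the HDL-associated pool at 470 kDa appears stable, you can assign the released protein back to LDL.

1. Measure plasma lipids and reserve a little plasma for total ApoF. Then pass the rest through a 0.45 µm filter, which can remove up to half the triglyceride.
2. Inject 400 µL onto the tandem columns and collect 1 mL fractions.
3. Find LDL by cholesterol and the 96 kDa position with size standards. Buy enough plates to measure ApoF in every fraction from ahead of LDL to beyond albumin.
4. Divide the profile at its valleys into LDL, 470 kDa and 96 kDa peaks. Within each, add up concentration times fraction volume.
5. Calculate **original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF**, omitting the 470 kDa pool. Dividing by 0.4 mL gives the plasma concentration.
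6. Convert the summed amount to moles and divide by moles of apoB in the whole LDL peak. Using only the central fractions would inflate the ratio.
7. Confirm that the three peaks come within about 10% of the total ApoF loaded. If possible, run a fresh sample, which should have no 96 kDa peak.
8. Calculate the patient-to-sibling ratio for each pair with matched storage times, and report the geometric mean with its confidence interval.

Roughly twofold enrichment would be plausible, although donors with high triglycerides may have none detectable even after summing. Describe the values as reconstructed. The approach rests on limited evidence from one laboratory, so base your decision on the group difference and confirm it in a few fresh draws if you can.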